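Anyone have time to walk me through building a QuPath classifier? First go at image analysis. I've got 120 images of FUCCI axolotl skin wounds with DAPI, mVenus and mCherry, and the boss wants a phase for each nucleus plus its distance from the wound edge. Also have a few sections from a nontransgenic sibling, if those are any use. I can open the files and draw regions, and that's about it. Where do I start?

Start by detecting nuclei on DAPI and setting one threshold per color, which is easier to check than a trained classifier. Your sibling sections are very useful for measuring autofluorescence, provided they were imaged with the same settings.

1. Create a project, import everything as Fluorescence, and check that pixel sizes and channel names are right. Pick five varied images to practise on.

2. Outline the tissue and give it a class such as Epidermis or Dermis, avoiding folds. Draw the wound edge with the polyline tool and give it a class called WoundEdge.

3. Select the tissue and run Analyze > Cell detection on DAPI. Try a pixel size of 0.5 µm, a sigma of 2 µm and an area range of 30 to 600 µm², as axolotl nuclei are large. Adjust until the outlines look right. If crowded nuclei keep merging, try the StarDist extension.

4. Run the same detection on the sibling. Its 99th percentile of nuclear mean intensity in each color is a good starting threshold. Watch for glands and blood cells, which can glow in both.

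5. Under Classify > Object classification, create a single measurement classifier for each color using the nuclear mean, then combine them as a composite classifier. In axolotl FUCCI, mVenus (Cdt1) alone means G0/G1 and mCherry (Geminin) alone means S/G2, but confirm this for your line. Call double positives "G1/S or G2/M", because the Cdt1 reporter can return before division. That may not hold everywhere, so check whether your mitotic cells carry both colors. Splitting this class takes an EdU pulse spanning G2 and M before fixation, which labels G2/M cells but not G1/S cells. Leave double negatives unassigned, and look for silencing or signal loss if they're common.

6. Run Analyze > Spatial analysis > Distance to annotations 2D to get each nucleus's distance to WoundEdge. This is a straight line distance.

7. Compare the calls with about 200 nuclei scored by eye. If debris fools the thresholds, use Train object classifier with examples from several images.

8. Annotate the remaining images, create a script from the Workflow tab and choose Run for project. Have it select only tissue annotations before detection. Mark mitoses by hand from their condensed DAPI, overriding the color call. Export the cell table through Measure > Export measurements.

Put animal IDs in the image names now, because you'll need to summarise per animal for the statistics.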